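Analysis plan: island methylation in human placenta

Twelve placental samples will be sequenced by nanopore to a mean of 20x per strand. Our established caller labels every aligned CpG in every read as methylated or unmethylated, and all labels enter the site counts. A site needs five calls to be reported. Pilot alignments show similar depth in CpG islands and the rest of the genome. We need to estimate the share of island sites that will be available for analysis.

We will estimate site availability from the ordinary coverage distribution. That approach can fail when a pipeline discards low-confidence methylation calls, because those calls cluster at particular sites and can leave well-covered island positions below the minimum. Our pipeline counts every label, so a site's usable calls equal its aligned CpG observations, and there is no filter loss to allow for.

1. We will fit a Poisson distribution to pilot depth per strand, or a negative binomial if the variance clearly exceeds the mean.
2. We will scale the fit to 20x and calculate P(N < 5), where N is the number of calls at a site. Under a Poisson model this is about 0.002%, and overdispersion will raise it.
3. We will multiply the number of mappable island positions by 1 − P(N < 5) to obtain the expected yield. One fit will serve, since island depth resembles depth elsewhere.
4. We will calculate power from the same distribution.

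After sequencing, we will report the number of sites below five calls in each sample as ordinary low coverage.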